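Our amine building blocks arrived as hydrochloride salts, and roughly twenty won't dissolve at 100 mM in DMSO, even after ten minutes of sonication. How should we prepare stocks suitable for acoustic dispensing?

I'd dilute those twenty to 50 mM in dry DMSO, warm them sealed at about 40 °C for 15 minutes, and vortex. Take any holdouts to 25 mM and increase the transfer volume accordingly.

If you need 100 mM, or dilution fails, try 1 to 1.2 equivalents of DIPEA per HCl, checking for dihydrochlorides. The free amine is often more soluble, and an acylation will need base anyway. Avoid triethylamine, whose hydrochloride tends to precipitate. Very polar salts may do better with 10 to 20% water, provided your dispenser's calibration covers it and the chemistry tolerates it, since water hydrolyses activated esters.

For anything still insoluble, make the free base with carbonate resin in methanol, filter, evaporate and redissolve in DMSO. Volatile amines can be lost this way, so pipette those separately as aqueous salt solutions.

Before loading the source plate, leave the stocks overnight at room temperature, spin them and look for a pellet, as warm solutions can crystallise later. A pellet means the supernatant is below its nominal concentration, so dilute further. Spin the filled plate to remove bubbles, run a survey and a test transfer, and record each actual concentration in the pick list.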